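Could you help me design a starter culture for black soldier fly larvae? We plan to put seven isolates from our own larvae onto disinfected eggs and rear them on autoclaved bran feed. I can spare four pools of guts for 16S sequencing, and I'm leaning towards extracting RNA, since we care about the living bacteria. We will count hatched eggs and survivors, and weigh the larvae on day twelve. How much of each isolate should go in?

A 16S table counts templates recovered from the gut. DNA reads come from gene copies, including those of dead cells, while RNA reads come from ribosomal RNA, whose amount varies from cell to cell. Neither is a direct cell count, and the two can suggest quite different recipes.

In onion maggots, that difference decides survival. Gut strains in roughly DNA-based proportions support normal survival, but the same strains in roughly RNA-based proportions are worse than no bacteria at all. Make DNA your default. Its advantage isn't established in soldier flies, and DNA and RNA comparisons come out differently in different labs, so build a check into the work.

First, split each of your four pools for DNA and RNA, using the same lysis method for both. Sequence them, bring the libraries to equal read depth, and compare the leading taxa and the rare ones.

Next, rescale your seven isolates' shares to total 100% in each profile. If the two recipes agree, prepare only the DNA one. Otherwise, prepare both.

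Grow each isolate alone. Plate feed from a normal rearing tray to choose a realistic density, and adjust every suspension to it. You can then mix by volume, so an isolate with a 30% share supplies 3 mL of a 10 mL batch. Give each mixture at the same total dose per egg.

Rear replicate trays for each mixture, along with trays carrying the natural community and trays left germ-free. These controls matter most. The natural group sets your target, and survival below the germ-free group tells you that a mixture is actively harmful. Don't select on hatch, which stays normal in onion maggots even when most larvae go on to die.

On day twelve, compare survival and weight. Use the recipe that matches the natural group as your starter, choosing DNA if both do. If neither does, alter the ratios or membership and repeat the rearing.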